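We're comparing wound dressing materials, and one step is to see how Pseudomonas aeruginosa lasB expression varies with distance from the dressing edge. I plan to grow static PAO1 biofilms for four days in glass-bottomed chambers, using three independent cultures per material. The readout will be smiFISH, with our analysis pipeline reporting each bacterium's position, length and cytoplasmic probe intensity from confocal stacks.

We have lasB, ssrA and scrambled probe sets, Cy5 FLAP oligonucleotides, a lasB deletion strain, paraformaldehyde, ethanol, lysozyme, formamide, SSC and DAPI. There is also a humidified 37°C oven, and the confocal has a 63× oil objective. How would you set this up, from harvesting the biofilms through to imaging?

The weak point is likely to be how the pipeline finds each bacterium. DAPI is your only counterstain, and it also labels the extracellular DNA that is plentiful in four-day PAO1 biofilms. Inside cells, it marks the nucleoid rather than the whole cytoplasm. You therefore risk merged neighbours, wrong lengths and intensities measured partly in matrix. If a dressing lyses nearby cells, those errors would vary with distance and could resemble a lasB gradient.

Your ssrA probes offer a better outline, because their target is abundant and cytoplasmic, but with only Cy5 FLAPs they cannot be distinguished from lasB in the same cell. A second colour solves that cheaply. I expect even slow-growing cells to retain enough ssrA for segmentation, though I am less sure of the deepest layers. Clearing the matrix with DNase would risk loosening the structure you are mapping. Pyoverdine fluorescence should matter little in Cy5, and your scrambled and deletion controls will reveal probe sticking to matrix or dressing.

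I would order a Cy3 FLAP and segment on ssrA. Anneal it to the ssrA set, and separately anneal Cy5 FLAP to the lasB and scrambled sets. Mark the dressing edge, gently replace the medium with 4% paraformaldehyde and fix in place for 30 minutes. Rinse in PBS, hold in 70% ethanol overnight at 4°C, rehydrate and treat with 1 mg/mL lysozyme for about 15 minutes. Hybridize ssrA and lasB together overnight in the humidified 37°C oven, in 2× SSC with 15% formamide, processing deletion and scrambled controls alongside with ssrA included. Wash twice for 30 minutes in that buffer at 37°C, add DAPI and image in 2× SSC. Collect sequential 63× stacks at 0.3 µm steps with fixed settings, tiling outward from the edge, and compare Cy5 within the ssrA masks at matched depths, with each culture as one replicate.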